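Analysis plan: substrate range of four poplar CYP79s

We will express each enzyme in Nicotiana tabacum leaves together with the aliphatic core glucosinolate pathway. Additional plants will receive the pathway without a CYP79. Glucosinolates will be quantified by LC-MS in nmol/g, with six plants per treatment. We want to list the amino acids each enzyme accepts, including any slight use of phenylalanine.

All concentrations will be analysed unsubtracted. In the related N. benthamiana, the trace benzyl glucosinolate of no-CYP79 leaves disappears when CYP79D2 is added, so deducting that trace can erase a real minor activity. This is not established for tobacco, but keeping the original values costs nothing.

CYP79D2, which is active but does not use phenylalanine, will serve as a second control. Downstream strains and doses will match throughout. Every product will be measured in both controls, with detection limits well below background.

For each product, we will compare the candidate mean M with the no-CYP79 mean B. A significant excess will count as an increase caused by adding the enzyme. Where M is far above B, or the control lacks the product, we will quote M − B. Elsewhere we will quote max(0, M − B) to M, a range that excludes sampling error and assumes the enzyme does not raise host production.

Tables will name the aliphatic pathway and show both controls beside each candidate. Any candidate whose benzyl glucosinolate matches background will be listed as unresolved, and we will first try measuring oxime formation in its microsomes, given phenylalanine alone.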